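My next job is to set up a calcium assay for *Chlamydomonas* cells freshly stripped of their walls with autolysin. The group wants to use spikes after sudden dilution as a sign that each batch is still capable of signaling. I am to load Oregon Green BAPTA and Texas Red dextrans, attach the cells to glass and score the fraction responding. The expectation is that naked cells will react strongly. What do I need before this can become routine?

First I must run the stripped cells beside intact CC1021, before anyone treats silence as a bad batch. Lacking a wall does not guarantee sensitivity. Dye-loaded cw15 and CC3395 on glass show no detectable spikes in near-pure water, while half or so of walled CC1021 and CC125 cells, sometimes more, respond. That is established for those strains, and I cannot assume it either way for freshly stripped cells.

I will take about 20 cells of each kind and shock them for 60 seconds, going from buffer to deionized water with 50 µM CaCl₂ at 3 ml/min. Each kind also gets a buffer-to-buffer control. I will resist sparing the cells with something like a 50 mM sorbitol withdrawal, since even my walled reference would ignore it.

Should we need constant calcium and pH, I can acclimate for at least an hour in buffer with 100 mM sucrose and shift to sucrose-free 10% buffer, holding both at 300 µM Ca²⁺ and pH 7.4.

I will record cell bodies at 200-300 ms per frame, smooth the green/red ratio and correct the baseline. An event must top 3% for longer than one frame. With spikes of around 6%, I need signal-to-noise of no less than 10.

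If the stripped cells clearly beat their own control, I keep them. If only CC1021 fires, I check their signal-to-noise and try 120 mM NaCl in calcium-containing buffer to see whether the dye responds. Passing both would tell me that they respond poorly to dilution, without showing that losing the wall is the reason. If either check fails, or nothing fires in either preparation, I go back over loading, noise and perfusion before deciding.

I will book the paired run first. If the stripped cells stay silent despite passing the checks, I will drop this as a batch test and do our dilution imaging in intact CC1021.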